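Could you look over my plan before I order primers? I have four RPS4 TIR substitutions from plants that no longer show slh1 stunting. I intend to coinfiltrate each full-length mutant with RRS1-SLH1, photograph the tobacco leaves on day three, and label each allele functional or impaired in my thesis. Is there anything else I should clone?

Yes, make all four in GFP-tagged RPS4 residues 1–250 as well. That fragment normally kills tobacco tissue on its own, and it can uncover defects that your overexpressed pair would let through as functional.

Infiltrate the fragments without any partner or effector, next to the unmutated fragment and plain GFP. Keep your planned experiment too, and take western samples from both before collapse. Write "impaired" whenever protein levels are normal and death is reproducibly weaker in either experiment. That label holds even if the full-length mutant kills as well as wild type.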